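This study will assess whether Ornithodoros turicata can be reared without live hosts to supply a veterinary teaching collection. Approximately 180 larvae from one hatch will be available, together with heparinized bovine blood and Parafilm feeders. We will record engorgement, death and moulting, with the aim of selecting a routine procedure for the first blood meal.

Testing membranes alone could understate feasibility. In *O. tholozani*, larvae feed poorly through membranes in practical experience, but engorge and moult after immersion in blood. That warrants a check in our species, without establishing that immersion is superior.

We will divide the hatch among intact Parafilm, perforated Parafilm and immersion (five larvae in 100 µL per tube). All groups will receive the same blood at 35°C for the same overnight period. Because survivors may remain unfed, the primary outcome will be nymphs obtained divided by larvae exposed. We will adopt the highest-yielding procedure, choosing the easiest in a tie.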